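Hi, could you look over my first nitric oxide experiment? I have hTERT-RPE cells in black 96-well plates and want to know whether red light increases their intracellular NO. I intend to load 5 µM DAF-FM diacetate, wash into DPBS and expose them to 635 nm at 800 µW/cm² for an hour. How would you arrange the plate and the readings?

Add 8 mM sodium pyruvate to your exposure buffer. Under your conditions, the fuel decides which way the signal moves. Pyruvate gives an immediate rise of roughly 15%, plain DPBS gives no detectable change, and succinate gives a fall of about a fifth an hour later. Unlit cells are also several times dimmer without pyruvate. The reason is unresolved, and the succinate fall may not represent NO itself.

On your first plate, run pyruvate, plain DPBS and any other fuel you want to use. Give each buffer exposed and foil-covered replicates, plus cell-free wells containing free DAF-FM, since the diacetate needs cellular esterases. Read when the light goes off and an hour later.

Compare within each buffer, and look for a raw difference that clears the scatter of closely agreeing covered wells. If nothing rises, check loading and light dose. Because your claim concerns NO itself, confirm it with an independent assay. Keep another fuel if it gives a rise that requires cells, and otherwise stay with pyruvate.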